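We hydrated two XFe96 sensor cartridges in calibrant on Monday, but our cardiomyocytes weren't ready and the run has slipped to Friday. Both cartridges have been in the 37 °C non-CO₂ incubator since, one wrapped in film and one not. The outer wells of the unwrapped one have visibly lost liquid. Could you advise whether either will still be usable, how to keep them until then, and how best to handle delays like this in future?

The wrapped cartridge will probably work, provided its sensors have stayed submerged. Friday makes about 96 hours, beyond the usual guidance of overnight to 72 hours, so if the cardiomyocytes are precious and you have a spare, hydrate it on Thursday and keep the wrapped one as backup. I'd reserve the unwrapped one for practice, because evaporation concentrates the calibrant and any sensors that dried may read unreliably.

For now, replace the wrapped cartridge's calibrant with 200 µL of fresh solution per well, without touching the sensor tips. Reseal it and keep it level and dark at 4 °C to limit evaporation. Return it to the non-CO₂ incubator on Thursday evening, in a closed box with damp towels.

On Friday, check the liquid levels and calibrate before moving the cells into assay medium, so a failure doesn't cost you the culture. If oxygen and pH calibration pass, go ahead, and check that background wells stay steady. You can exclude one or two failed wells, but change cartridges if failures are widespread.

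In future, hydrate only once the cells look ready the day before. When timing is uncertain, hydrate in sterile water, wrapped and humidified, then switch to warm calibrant 45 to 60 minutes before use. Water leaves no salts behind if the run slips.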